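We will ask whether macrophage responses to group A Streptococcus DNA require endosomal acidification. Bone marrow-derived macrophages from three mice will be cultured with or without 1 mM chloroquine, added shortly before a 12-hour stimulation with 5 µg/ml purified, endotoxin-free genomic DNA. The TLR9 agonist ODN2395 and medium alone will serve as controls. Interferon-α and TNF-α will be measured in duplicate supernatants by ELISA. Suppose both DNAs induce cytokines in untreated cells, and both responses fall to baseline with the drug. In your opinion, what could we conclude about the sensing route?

The untreated cultures would show that purified streptococcal DNA stimulates these macrophages and that they respond to a TLR9 agonist. Any inference about the route then depends on the chloroquine-treated cells remaining able to make cytokines.

At this dose, that is very doubtful. Endosomal DNA responses are usually inhibited by roughly 5–25 µM chloroquine, so 1 mM is about 40–200 times higher. The drug accumulates in lysosomes, and 12 hours at this concentration is likely to cause severe vacuolation, lysosomal damage and extensive death. Surviving cells may also make and secrete cytokines poorly. Both interferon-α and TNF-α would then fall to baseline whichever receptor had detected the DNA.

The controls cannot separate these explanations. ODN2395 would lose its activity with either a selective endosomal block or general poisoning, and medium alone provides little secretion to suppress. Three mice and duplicate supernatants would only show that the loss is reproducible.

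Repeat the experiment with a titration of roughly 1–30 µM, measuring viability at 12 hours. Include a stimulus that does not need acidification, such as Pam3CSK4 for TNF-α and a cell-permeant STING agonist for interferon. A useful dose would suppress the ODN2395 response while sparing viability and those responses. Because chloroquine can also bind DNA and interfere directly with its recognition, confirm the result with low-nanomolar bafilomycin A1 under the same checks. TLR9-deficient macrophages would test the receptor itself.

As designed, the experiment would support the conclusion that the DNA induces both cytokines, but it would not identify the sensing route. Endosomal TLR9 remains plausible, yet toxicity from 1 mM chloroquine could explain the entire loss of response.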